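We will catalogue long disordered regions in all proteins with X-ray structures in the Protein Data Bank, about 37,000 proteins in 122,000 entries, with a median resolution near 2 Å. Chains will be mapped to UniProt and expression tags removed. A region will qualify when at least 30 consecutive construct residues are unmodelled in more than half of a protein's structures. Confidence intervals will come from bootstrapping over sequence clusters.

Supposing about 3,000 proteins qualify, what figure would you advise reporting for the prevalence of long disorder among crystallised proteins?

The direct estimate is 3,000 divided by 37,000, or about 8.1%. Counting only construct residues and removing tags already prevents deliberate truncations and flexible purification sequences from being scored as disorder.

One concern is that weak diffraction or incomplete model building could leave ordered residues unmodelled. At around 2 Å, however, ordered backbone is generally easy to trace. Marginal density usually costs side chains, short loops or a few terminal residues, whereas 30 consecutive missing residues usually indicate real conformational variability. Low-resolution structures are a small minority, and the majority rule limits the influence of one poor model wherever several structures exist. Lowering the estimate by even one percentage point would require about 370 proteins, or one in eight qualifiers, to be artefacts of data quality. That is unlikely, and a smaller contribution would barely change the rounded figure.

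A second consideration is that a long gap can be a folded domain moving on a hinge, or a segment removed by proteolysis before crystallisation. These cases matter when annotating an individual protein, particularly for very long gaps, but are likely to be a minority. Stating the operational definition handles them adequately for this survey. The tendency of highly disordered proteins to resist crystallisation is no objection, because the stated population is crystallised proteins.

The figure to report is about 8% of crystallised proteins, described as having at least one stretch of 30 or more construct residues unmodelled in most of their structures. It should carry the cluster-bootstrap interval, which will probably be somewhat wider than the roughly ±0.3 percentage points expected for independent proteins. No correction for structure quality is warranted, and the figure applies to the constructs crystallised rather than to full-length proteomes.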